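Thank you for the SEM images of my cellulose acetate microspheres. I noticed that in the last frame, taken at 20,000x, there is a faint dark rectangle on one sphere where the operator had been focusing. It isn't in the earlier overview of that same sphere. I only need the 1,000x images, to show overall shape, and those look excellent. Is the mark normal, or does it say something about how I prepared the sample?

The mark is normal and doesn't point to a problem with your preparation. Focusing at high magnification concentrates the electron beam on a small area, leaving a footprint in the shape of the scan. Usually it is a very thin carbon deposit, formed from trace hydrocarbons present in almost every chamber and on almost every sample. Local charging or slight beam damage can also contribute, since cellulose acetate is fairly beam sensitive.

Its absence from the earlier overview confirms that it appeared during imaging, so you can use your 1,000x images as they are.

If you ever need clean close-ups, ask the operator to focus on a neighboring spot, then move to a fresh area just before capturing the image.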